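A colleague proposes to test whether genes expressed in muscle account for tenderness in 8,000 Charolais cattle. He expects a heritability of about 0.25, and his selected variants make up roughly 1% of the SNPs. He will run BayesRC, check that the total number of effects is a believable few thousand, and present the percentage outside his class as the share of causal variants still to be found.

The fit is worth running, but the check on the total will not protect his conclusion. With simulated cattle traits in this heritability range, BayesRC can get the total about right while placing two to three thousand effects outside a perfect annotation. He could announce that most causal variants remain undiscovered when his list contains them all.

I would ask him to break the mean counts down by class and component, then divide each class's non-zero count by its number of SNPs. Those rates can identify the enriched class, although they may understate its advantage.

The essential addition is a set of control traits on the same 8,000 genotypes. Each should have heritability 0.25 and causal variants drawn solely from the muscle list, with a range of credible effect numbers and sizes. He should refit them with his original settings. Outside counts like his own would leave completeness unresolved, whereas much lower ones would suggest possible signal beyond the list. He should then add controls with increasing outside fractions and replace his single percentage with all the fractions that match.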